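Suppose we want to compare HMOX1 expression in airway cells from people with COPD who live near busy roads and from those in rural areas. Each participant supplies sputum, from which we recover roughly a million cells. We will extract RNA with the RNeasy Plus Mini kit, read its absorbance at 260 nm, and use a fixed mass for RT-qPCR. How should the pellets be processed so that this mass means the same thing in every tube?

Sputum pellets contain bacteria as well as human cells. Lysis buffer probably leaves tough bacteria intact, and the gDNA eliminator removes only liberated DNA. Absorbance therefore counts RNA plus escaped bacterial DNA. Digesting repeatedly afterwards damages RNA, so breakage must precede removal.

Accordingly, vortex the cells in Buffer RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin for 1 minute at 12,000 × g, and send the supernatant through the eliminator before purification. Bacterial RNA still remains. Because evidence is sparse, verify DNA clearance with universal bacterial PCR on RNA that has not been reverse transcribed.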